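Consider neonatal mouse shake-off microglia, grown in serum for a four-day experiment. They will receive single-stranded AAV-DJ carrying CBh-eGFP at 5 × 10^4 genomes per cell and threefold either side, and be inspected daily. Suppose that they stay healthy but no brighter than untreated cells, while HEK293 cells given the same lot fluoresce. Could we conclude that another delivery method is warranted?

A dead stock would be the first suspicion, but the fluorescent HEK293 cells exclude it.

The conclusion resembles a familiar mistake, in which a tool is rejected because its relatives perform poorly elsewhere. That mistake requires a generalisation to stand in for a test. With microglia, it leads people to overlook AAV-DJ, which can give low, even expression within two days without detectably raising inflammatory markers. Laboratories have mixed results with this, for unknown reasons, so each should check its own cultures.

Here, however, the experiment is that very check. It uses the appropriate capsid, promoter and cells, brackets the recommended dose, and covers the whole useful period. Nothing rests on reputation.

The ordinary reading therefore stands: this preparation does not give usable expression in these cultures in the time available. Proceed to mRNA or a specialised capsid.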